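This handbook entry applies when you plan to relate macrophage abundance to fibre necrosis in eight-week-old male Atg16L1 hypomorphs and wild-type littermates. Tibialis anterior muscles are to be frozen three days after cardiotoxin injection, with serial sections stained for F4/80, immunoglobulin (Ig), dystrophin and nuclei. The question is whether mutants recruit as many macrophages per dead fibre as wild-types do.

1. Inspect the whole section in both genotypes. In mutants, most fibres beyond the lesion take up Ig but appear to survive, while wild-types lack this zone. That description comes from viewing images, without formal measurement. Including these fibres would inflate your denominator and make recruitment look weak.

2. Score Ig-positive fibres as leaky when they have normal size and shape, peripheral nuclei and no surrounding infiltrate. This separation matters most to the ratio.

3. Count damaged fibres within the infiltrated lesion as necrotic. Expect roughly fivefold the wild-type density in mutants, so do not dismiss a high count there.

4. Do not let dystrophin or nNOS settle doubtful cases, since both stain internally in either class on day 3. Run a secondary-only slide, because endogenous Ig could supply some of that signal.

5. Try scoring coded whole sections, with thresholds from each genotype's uninjured controls, to limit bias. Report leaky and necrotic percentages separately, and treat them as estimates from an unvalidated procedure.

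6. Examine the matching region in a second cohort on day 6. Full-sized, Ig-negative fibres with peripheral nuclei and dystrophin back at the sarcolemma are expected, although the staining is weaker than in wild-types. They support survival only indirectly, as these are different animals.

7. Compare any small, centrally nucleated fibres with those in uninjured mutants, which can have them already. Only an excess suggests replacement, and it needs confirming with embryonic myosin.

Why do the fibres leak? The leak goes with the genotype, but its mechanism is unknown. One untested idea is that reduced autophagy weakens the membrane, letting dilute toxin permeabilise it without a fatal calcium rise. Slow resealing or slow Ig breakdown could look identical, and none of these changes the scoring.

Divide macrophage numbers by the lesion's necrotic fibres, adding the leaky ones only if their region has been replaced.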